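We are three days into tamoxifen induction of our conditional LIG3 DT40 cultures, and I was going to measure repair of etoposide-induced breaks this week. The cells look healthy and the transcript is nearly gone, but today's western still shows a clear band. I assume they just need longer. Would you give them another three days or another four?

Don't wait, because apoptosis starts around day 4 and the band outlasts enzyme function. Today, incubate induced and control whole-cell extracts with cohesive-ended linear plasmid, ATP and magnesium for one hour at 25°C. Deproteinize, run a gel and compare products/(products + linear substrate). This mainly reports LIG3, although LIG1 and LIG4 can keep cellular repair normal. If joining has collapsed and apoptosis is still low, measure repair on days 3 to 3.5, whatever the blot shows. Results elsewhere are mixed, so verify both conditions in your cultures.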